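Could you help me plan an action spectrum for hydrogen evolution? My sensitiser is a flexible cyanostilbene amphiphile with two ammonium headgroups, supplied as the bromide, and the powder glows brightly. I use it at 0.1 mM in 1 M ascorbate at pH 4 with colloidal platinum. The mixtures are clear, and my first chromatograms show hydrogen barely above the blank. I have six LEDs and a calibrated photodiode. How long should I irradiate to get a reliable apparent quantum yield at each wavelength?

Get the dye assembled before choosing exposure times. It probably needs aggregation to react, and molar ascorbate can keep it dissolved, because anion identity can outweigh ionic strength. Titrate sodium iodide into your actual mixture, trying around 25 mM, until fluorescence quantum yield levels off, and confirm particles by microscopy. Iodide pairs with the headgroups and still lets platinum evolve hydrogen. Use quickly formed, unheated suspensions, since annealing can cost roughly tenfold in activity. These figures come from one dye family, so check hydrogen against a salt-free vial, then measure your six wavelengths.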